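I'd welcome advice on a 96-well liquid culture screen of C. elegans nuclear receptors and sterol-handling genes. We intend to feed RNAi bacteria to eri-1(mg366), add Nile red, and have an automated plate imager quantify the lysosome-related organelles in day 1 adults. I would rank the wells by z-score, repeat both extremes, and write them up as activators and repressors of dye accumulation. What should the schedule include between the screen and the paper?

Above all, include N2. Repeating the extremes in eri-1 tests reproducibility, but an effect can be reproducible there and still run the other way in wild type. Many of your hits should simply be smaller in N2. However, obr-2 and daf-9, both likely members of your library, give more Nile red when knocked down in eri-1 and less in N2. I would work in this order.

1. Run the hits in N2 as four biological replicates. Replace z-scores with log fold changes from each strain's own vector wells, and put one strain on each axis of a scatter plot. Pick out the clones with opposite signs. If scatter prevents you from telling a small effect from an inverted one, tighten the assay first.

2. Put those clones on plates carrying both strains in neighboring wells. Split each bacterial culture between the strains and match the animals' stages. Give every plate empty vector wells and pgp-2 RNAi wells, which should read low.

3. Open the images yourself. The software can return an intensity for an arrested larva or a damaged intestine without warning you.

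4. Where healthy animals still respond in opposite ways, use a mutant allele or rescue to establish what losing the gene does to the whole worm.

5. Leave mechanism until last, as it remains unsettled. Deeper or more widespread silencing in eri-1 is one possibility. You could dilute the RNAi bacteria and then compare gut-specific with neuron-specific knockdown, though this approach has yet to prove itself on these reversals. A switch to the N2 direction on dilution would implicate RNAi strength without separating depth from reach. Opposing gut and neuron effects would favor reach.

For the paper, classify same-direction hits normally, and treat reversals lost at step 2 as likely batch differences. Publish the persistent ones with both strains' results, and assign "activator" or "repressor" according to step 4.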